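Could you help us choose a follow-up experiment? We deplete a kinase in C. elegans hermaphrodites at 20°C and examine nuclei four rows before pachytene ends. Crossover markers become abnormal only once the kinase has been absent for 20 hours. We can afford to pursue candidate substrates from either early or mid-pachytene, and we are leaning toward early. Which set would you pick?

Germline nuclei lose speed through prophase, from about 1.2 rows per hour early to 0.79 in mid-pachytene and 0.57 over the last 12 rows. Retrace your 20 hours accordingly. Getting back from row 4 to row 12 uses 8/0.57, or 14 hours. The remaining six cover 6 × 0.79, or about five rows.

That reaches row 17, inside mid-pachytene (rows 20 to 12), so favor those substrates. One row per hour would point to row 24, in early pachytene. Before committing, verify these approximate speeds by timing photoconverted nuclei in kinase-depleted gonads.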